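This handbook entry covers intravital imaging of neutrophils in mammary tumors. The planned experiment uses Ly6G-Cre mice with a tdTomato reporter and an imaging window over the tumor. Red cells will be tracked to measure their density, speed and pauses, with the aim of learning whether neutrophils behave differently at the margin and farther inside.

1. **Measure what fraction of tumor neutrophils are red before you film.** Run flow cytometry on tumors from about three reporter mice per genotype at the intended imaging stage. A movie cannot reveal the cells it leaves dark. With a different driver, homozygous Lyz2-Cre, one ROSA26-EYFP allele marks only around a fifth of tumor neutrophils in a mammary model whose hosts also carry stabilized β-catenin. Laboratories disagree on such labeling, and the figure is a reason to test Ly6G-Cre, without predicting its performance.

2. **Identify cells by antibodies first.** Gate live CD11b+Ly6G+ cells, then read tdTomato within them. Starting from red cells tells you how specific the reporter is, but not how many neutrophils it misses.

3. **Process lung identically for comparison.** Use its neutrophils, since Ly6G-Cre is not expected to label alveolar macrophages. Never substitute lung for tumor. In that Lyz2-Cre model, neutrophils label better in lung, and alveolar macrophages are nearly all positive while only half or so of tumor monocytes and macrophages are.

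4. **Set thresholds with a Cre-negative tumor-bearing mouse.** Do this for each population and tissue, because autofluorescence varies.

5. **Record dark cells simply as unlabeled.** Lack of fluorescence does not establish lack of recombination. If the mice carry an experimental floxed allele, measure its recombination by quantitative PCR in marker-sorted cells.

6. **Choose the imaging label from the result.** If most tumor neutrophils are red, track them as planned. If few are, pilot a low dose of fluorescent anti-Ly6G as a second label, checking that it leaves movement unchanged, and take regional densities from antibody-stained sections.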